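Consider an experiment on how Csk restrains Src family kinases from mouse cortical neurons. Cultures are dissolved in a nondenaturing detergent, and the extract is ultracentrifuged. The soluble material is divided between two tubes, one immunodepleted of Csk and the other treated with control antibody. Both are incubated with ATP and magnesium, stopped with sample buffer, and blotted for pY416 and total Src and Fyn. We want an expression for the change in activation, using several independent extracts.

A band sums the signal from every kinase pool loaded. If a responsive pool supplies a fraction f of baseline pY416 and changes by a factor a while the rest stays constant, the observed fold change is

F = fa + (1 − f) = 1 + f(a − 1).

When f is small, F stays near one. This probably explains why Csk knockdown in living neurons can barely alter lysate pY416: Csk acts at the plasma membrane, largely sparing perinuclear Fyn. Isolating kinase bound to biotinylated surface proteins then helps by raising f.

Here, Csk was removed after the cells were dissolved. The reaction occurs in one mixed solution, so no compartment shelters any kinase, and the sample loaded represents the whole pool of interest. Thus f = 1 and F = a, and the ordinary measurement applies.

Using unsaturated bands from one membrane, calculate Q = pY416 / total kinase for each tube. This corrects for kinase lost during immunodepletion. Estimate a as Q(depleted) / Q(control), and test log a against zero across independent extracts.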